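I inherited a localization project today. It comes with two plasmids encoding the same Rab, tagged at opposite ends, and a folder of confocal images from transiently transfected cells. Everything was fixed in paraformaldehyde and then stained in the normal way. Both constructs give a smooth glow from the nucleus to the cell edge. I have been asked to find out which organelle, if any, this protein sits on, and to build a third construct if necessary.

Would another plasmid change anything? Any overexpressed version is likely to leave plenty of Rab in the cytosol, and paraformaldehyde will lock that in before the Triton ever arrives. That is how Rab12 can be on the Golgi yet look diffuse with a tag at either end. I'll favor the N-terminal construct because Rabs are prenylated at the C-terminus, but what I really need is to empty the cells while they are still unfixed. A little digitonin should do it, as it attacks the cholesterol-rich surface and mostly leaves organelles alone.

I need cold acetate buffer (110 mM potassium acetate, 20 mM HEPES at pH 7.2, 2 mM magnesium acetate), plus a batch at 5×. The day after transfection, I'll gently rinse live coverslips twice with 1×, then give them 40 µg/mL digitonin in 1× for 5 minutes on ice. Next come one 1× rinse, 5 minutes in 5×, and a last 1× rinse.

Only then do they get 4% paraformaldehyde, for 15 minutes. After a PBS wash, I'll block for 30 minutes in PBS with 2.5% fetal bovine serum, 0.1% Triton X-100 and 0.2 M glycine, and add antibodies to the tag and an organelle marker, starting with TGN46.

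Other groups have had uneven success, and the recipe's support is only qualitative, from Rab12 in HeLa, so I need my own checks. An unextracted coverslip will show whether the glow drops and the organelle keeps its shape. An untransfected one should be blank for the tag. Soluble GFP should leave the cytoplasm, and if it stays I'll raise the digitonin dose or time. Lifting cells or warped organelles mean backing off. If the Rab disappears altogether, I'll swap the salty wash for 1×.

Whatever remains, I'll call it the extraction-resistant pool. It won't tell me what share is bound in living cells, or rule out other sites.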